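A chemist whose software finds nearly every metabolite's main ion naturally assumes that detection is working. Yet on some mass spectrometers, the default intensity filter deletes the weaker companion ions needed to establish each compound's mass.

Ultrasound researchers map vessels by locating injected bubbles. Keeping only the brightest detections can erase a faint vascular layer, probably because noise crowds out its bubbles. Both rules suit conspicuous cases and remove a whole class of real ones.

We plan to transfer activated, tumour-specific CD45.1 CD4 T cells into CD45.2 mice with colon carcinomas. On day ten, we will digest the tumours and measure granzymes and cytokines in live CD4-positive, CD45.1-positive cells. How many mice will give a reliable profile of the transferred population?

Here too, admission depends on one typical trait. Members lacking it disappear from every replicate, so more animals cannot reveal them.

That trait is CD4. In a mouse melanoma model, many donors lack it within a week, and these kill better but co-produce cytokines less often. If colon tumours behave similarly, which is only a suspicion, the profile will understate numbers and cytotoxicity and overstate polyfunctionality.

Before fixing group sizes, run a pilot that defines donors by CD45.1 alone, setting the boundary with tumour-bearing mice given no cells. Only then split by CD4, measuring the negative fraction in unstimulated samples. Calculate the number of mice from the variability of the whole donor population.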